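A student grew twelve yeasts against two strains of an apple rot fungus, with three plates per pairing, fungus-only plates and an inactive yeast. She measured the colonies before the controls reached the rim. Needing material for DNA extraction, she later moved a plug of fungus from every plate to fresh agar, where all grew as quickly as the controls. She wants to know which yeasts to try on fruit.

A colony's diameter records how far it spread, whether or not it died afterward. Diameters therefore mislead when some antagonists kill, which shows up as failed regrowth on fresh medium. Here every subculture of both strains grew normally, so suppression is the only difference left to rank.

If the fungus reaches diameter C alone and T beside a yeast, it has lost C − T, giving inhibition = 100 × (C − T)/C. Average the replicates for each strain, and advance the yeasts that most exceed the inactive one on both.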